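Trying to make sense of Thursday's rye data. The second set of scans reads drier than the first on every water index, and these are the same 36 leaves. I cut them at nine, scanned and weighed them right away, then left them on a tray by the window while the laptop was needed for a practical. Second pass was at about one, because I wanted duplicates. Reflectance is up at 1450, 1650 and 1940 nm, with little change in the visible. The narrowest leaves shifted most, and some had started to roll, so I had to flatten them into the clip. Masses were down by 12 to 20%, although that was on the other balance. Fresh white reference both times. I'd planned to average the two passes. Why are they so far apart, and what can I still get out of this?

The leaves really did dry out. Four hours on a tray by a window is ample for cut rye to lose 12 to 20% of its mass. Higher reflectance at 1450, 1650 and 1940 nm with little visible change is the expected result, and the rolling fits too. Don't average the passes. Use the nine o'clock scans and masses as your fresh measurements, which are sound without duplicates.

The second pass is still useful as a paired drying experiment. First weigh a few objects of similar mass on both balances and correct any offset, which could matter with such light leaves. Then plot each leaf's change in index against its percentage mass loss. A clear trend shows which indices track drying best, although the narrow range of losses may limit the correlation.

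Flag the narrow and rolled leaves. They probably dried fastest, but they may also have stopped covering the clip window, or creased when flattened. Drying generally holds or raises NIR reflectance, so a drop around 800 nm, or a new step at a detector join, suggests exposed black backing. Leave those scans out of the paired analysis.

If you still have the leaves and their labels, dry them at 65 to 70 °C to constant mass, usually about 48 hours. That gives you water content at both times, and water per unit area if you recorded fresh area. For any calibration, keep both scans of a leaf in the same validation fold, and test on intact droughted plants before relying on it, because cut leaves dry differently. If the leaves are gone, you still have water loss relative to initial mass.

Next time, take duplicates back to back, reseating the leaf between them, and weigh immediately on one balance. If you're interrupted, seal the leaves individually in small bags with the air pressed out, keep them cool and dark, and reweigh when you scan.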